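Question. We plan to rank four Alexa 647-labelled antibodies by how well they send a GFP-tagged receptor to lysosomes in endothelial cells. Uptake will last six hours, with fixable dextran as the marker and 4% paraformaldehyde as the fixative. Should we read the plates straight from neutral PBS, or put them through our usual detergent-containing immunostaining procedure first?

Best answer. Reading them directly assumes that the liquid in the well sets the conditions inside an enclosed organelle. Whenever something must cross an intact boundary to produce a response, poor entry can pass for a true negative. Plant biologists meet this when an active hormone, sprayed on sterile plants that lack it, fails to restore fertility, possibly because it never reaches the anthers inside closed buds.

Your bud is the lysosome, and your spray is the buffer. At lysosomal pH, less than a tenth of EGFP fluoresces, while Alexa 647 remains bright. If fixation leaves that acidity in place, your best antibody could seem to arrive without its receptor, and you might discard it. The explanation is unconfirmed, but receptor-GFP can be undetectable in fixed, neutrally stored endothelial cells and visible once they are permeabilized. That evidence is qualitative and limited to one receptor.

Take the second option, and permeabilize at neutral pH before interpreting any missing GFP. Fix for 15 minutes, then apply 0.25 mg/mL saponin in neutral PBS for 20 minutes. Include no-antibody wells and matched wells without saponin. Using identical settings, measure background-subtracted GFP in dextran-positive compartments, and base your ranking on the permeabilized set.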